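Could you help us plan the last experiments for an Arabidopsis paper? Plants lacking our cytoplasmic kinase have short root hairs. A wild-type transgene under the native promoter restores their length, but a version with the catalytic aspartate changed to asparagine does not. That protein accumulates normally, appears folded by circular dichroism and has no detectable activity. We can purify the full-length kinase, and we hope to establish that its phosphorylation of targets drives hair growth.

Your whole conclusion rests on a single substitution. A folded, inactive kinase may also have lost nucleotide binding and the conformations that recruit partners. In mammalian PKCα, the equivalent change, D463N, weakens ATP binding more than 1,000-fold and disturbs regulation, while the equally inactive D463H mimics or exaggerates the normal protein. Results differ among labs, and ATP occupancy is an unproven explanation, so you need to test whether this applies to your kinase.

1. **Make additional inactive alleles.** This matters most. Try histidine and alanine at the same position and confirm that they lack activity. Choose among them by measurement, since histidine may not be best here.
2. **Measure ATP and ADP binding.** Start thermophoresis with 50–100 nM labeled full-length protein and 10 mM MgCl₂, using a twofold nucleotide series descending from millimolar concentrations. Unsaturated curves give only a minimum Kd. Stabilization in a single thermal shift can conceal a large affinity loss.
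3. **Estimate the ATP-bound fraction.** Use [ATP]/([ATP] + Kd) with a cytosolic concentration appropriate to roots. This neglects competing ADP.
4. **Examine regulation in seedlings.** Compare phosphorylation, turnover and fractionation before and after a stimulus that activates your kinase. The allele closest to wild type is your most informative one.
5. **Repeat the complementation.** Measure hairs for every allele beside wild-type and empty-vector controls, selecting lines with comparable protein levels.

Should any inactive allele restore length, hairs can grow without this kinase's catalysis in that setting. Check for effects exceeding wild type at native expression, which could signal a bypass. Should all fail, including one with nearly normal regulation, your model gains support. Follow up with acute inhibition if a suitable compound exists, allowing for the conformational effects of ATP competitors.

If you submit now, say that the asparagine allele did not complement and that either inactivity or altered conformation could account for it.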